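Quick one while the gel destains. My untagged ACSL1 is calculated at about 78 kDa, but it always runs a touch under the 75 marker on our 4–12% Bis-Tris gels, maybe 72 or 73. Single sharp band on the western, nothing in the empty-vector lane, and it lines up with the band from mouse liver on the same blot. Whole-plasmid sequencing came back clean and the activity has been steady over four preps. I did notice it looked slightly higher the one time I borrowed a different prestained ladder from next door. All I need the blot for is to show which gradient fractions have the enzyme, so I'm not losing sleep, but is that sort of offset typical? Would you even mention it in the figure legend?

Yes, that's entirely typical. An apparent 72 or 73 kDa is only about 7% below the calculated mass, within the usual accuracy of SDS-PAGE. Prestained markers are approximate because the dye alters their migration, and their apparent sizes vary with manufacturer and buffer system, which fits what you saw with the borrowed ladder. Comigration with the liver band and a blank empty-vector lane are better evidence of identity than the marker position.

I wouldn't mention the offset. Mark the ladder positions, label the band ACSL1, and carry on with your fractions. If the figure includes the control, "Mouse liver served as a positive control" is all the legend needs on the point.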